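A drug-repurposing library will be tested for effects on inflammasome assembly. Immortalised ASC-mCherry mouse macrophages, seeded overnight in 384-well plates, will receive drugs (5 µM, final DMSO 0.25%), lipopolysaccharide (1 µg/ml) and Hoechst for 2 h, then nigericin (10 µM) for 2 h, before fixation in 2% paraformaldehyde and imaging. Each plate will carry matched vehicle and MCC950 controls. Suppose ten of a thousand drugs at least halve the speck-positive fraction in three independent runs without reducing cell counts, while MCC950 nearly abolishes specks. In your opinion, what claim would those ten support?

The speck assay was built around macrophages that can be primed through TLR4, lose potassium in response to nigericin, and gather diffuse ASC into a single focus through NLRP3. An immortalised reporter line needs to retain that dependence, and one concern is that overexpressed ASC might aggregate by itself. Near abolition by MCC950 shows that such NLRP3-independent specks are only a small part of the signal here.

DMSO can also affect inflammasome activation, but substantial inhibition generally needs concentrations well above 0.25%. Moreover, drug and vehicle wells contain the same amount, so any modest shift is already in the baseline. To explain the hits, the solvent would have to halve the response selectively with the same ten drugs in three runs, which is implausible.

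The more relevant limit is timing. The drugs are present during both priming and activation, so interference with LPS signalling, NLRP3 expression or licensing, potassium efflux, or ASC polymerisation could each halve the speck fraction. These would all be real effects, but the images cannot separate them. Preserved cell counts argue against cell loss as the explanation, although they do not establish full cellular health.

The ten drugs would therefore support the claim that, at 5 µM, they reproducibly inhibit NLRP3-dependent ASC speck formation induced by LPS and nigericin in these mouse macrophages, without overt cell loss. They are sound screening hits acting at or upstream of ASC assembly. Narrower claims would need further work: addition after priming to locate the step, AIM2 or NLRC4 stimulation to test selectivity, IL-1β release to show a functional consequence, and binding evidence before calling any a direct NLRP3 inhibitor.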